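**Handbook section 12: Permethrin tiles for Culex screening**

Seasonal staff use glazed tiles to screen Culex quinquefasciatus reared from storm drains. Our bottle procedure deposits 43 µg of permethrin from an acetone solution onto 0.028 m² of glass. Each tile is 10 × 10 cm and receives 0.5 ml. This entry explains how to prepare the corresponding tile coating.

1. Check the ingredients, because insecticides requiring the adjuvant MERO can be about 10–200 times weaker on tiles and need recalibration. This recipe uses plain acetone, so convert by area as usual.
2. Match the bottle's 1.54 mg/m², since equal deposits perform similarly. The concentration is 1.54 × 0.01 m² ÷ 0.5 ml, or 0.031 mg/ml.
3. Include susceptible mosquitoes, because permethrin can leave survivors in either format even without resistance.
4. Run standard bottles for reporting, as tile doses remain unvalidated.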